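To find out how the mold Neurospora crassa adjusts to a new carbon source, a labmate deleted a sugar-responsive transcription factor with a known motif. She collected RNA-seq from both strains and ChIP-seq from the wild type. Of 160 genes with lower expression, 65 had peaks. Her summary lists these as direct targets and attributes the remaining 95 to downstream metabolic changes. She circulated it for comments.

ChIP reads come from bound proteins that become crosslinked and remain reachable by an antibody. Occupied sites failing either requirement yield no peak, so some of the 95 may be direct. Losses reach about a third for one yeast factor, particularly near transcription starts. That may not transfer to Neurospora, so she should check recovery of independently mapped sites, comparing start-site distance and accessibility for hits and misses.

The most important revision is to search every promoter for motifs, extending just downstream of the start. A promoter peak over a motif means likely direct, whereas diffuse gene-body signal should be discounted. A motif alone means possibly direct, with priority for proximal matches in sugar metabolism genes. Only genes with neither are likely indirect. Another good ChIP dataset may confirm many candidates, but those missed twice remain candidates.

She can settle them by mutating motifs or, provided the motif contains adjacent pyrimidines, by UV footprinting, which detects how bound protein changes pyrimidine dimer formation:

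1. Generate deep, replicated CPD-seq dimer maps from irradiated cells and irradiated naked DNA.
2. Normalize each by total dipyrimidine reads. On both strands, at every position around each motif, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)].
3. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain, keeping both increased and decreased damage.
4. Train a classifier, such as a random forest given a few dozen positives, and score all motifs. Count misses and false positives in cross-validation, because ROC area can conceal them.
5. Confirm that footprints disappear in the deletion strain, withheld from training. Compare dependence on the factor among footprint-only, ChIP-only and shared targets.

Her revised summary should note that a footprint demonstrates occupancy rather than regulation, and that weak footprints can escape detection too.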